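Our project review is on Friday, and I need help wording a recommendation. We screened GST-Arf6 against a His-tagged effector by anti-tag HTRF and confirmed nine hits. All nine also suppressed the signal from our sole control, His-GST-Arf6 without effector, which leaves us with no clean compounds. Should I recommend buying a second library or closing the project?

Recommend keeping the nine for one more experiment. Your control includes Arf6, so real Arf6 binders could suppress it, possibly by altering association between GST fusions.

Run dose responses against His-GST alongside His-GST-Arf6, at equal protein concentrations with identical antibodies and buffer. Eliminate compounds that inhibit His-GST near their screening potency. Send any that leave it flat for SPR against Arf6 lacking GST.

Tell the reviewers that this pattern's predictive value is unknown and that aggregation could also cause it. Decide about the library once those results are in.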